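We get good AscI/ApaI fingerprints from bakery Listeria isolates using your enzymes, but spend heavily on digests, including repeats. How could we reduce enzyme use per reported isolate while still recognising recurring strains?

I'd run AscI on everything and reserve ApaI for new patterns, near matches and findings that matter, such as product positives or suspected persistence. That could approach halving your digests if most isolates recur. First check your archive for how often ApaI split an AscI type, and keep both enzymes for those types.

- Type one confirmed isolate per positive sample routinely and freeze the others, accepting that you'll occasionally miss a mixed population.
- Titrate each enzyme on known strains, trying your current dose, half and a quarter. Use one step above the lowest that digests completely, since partials mimic new types.
- Digest 2 mm slices in about 100 µl, fully submerged, after 15 minutes in buffer alone. Try longer incubations at lower doses, particularly with AscI, and keep ApaI at its data sheet temperature.
- Log why repeats happen. Partial digests usually call for better washing and consistent cell density, so rewash before adding enzyme. For gel failures, digest a larger slice and hold half in EDTA for reloading. Some L. innocua clones never give an ApaI pattern, so if one fails again from a fresh plug while AscI and the ApaI control work, stop repeating and report its AscI type with "ApaI non-typeable".

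Keep a control strain in every batch and change one thing at a time. If you have only a few isolates a month, price outsourced sequencing too, as it may compete with two digests plus repeats and gives stronger evidence of persistence.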